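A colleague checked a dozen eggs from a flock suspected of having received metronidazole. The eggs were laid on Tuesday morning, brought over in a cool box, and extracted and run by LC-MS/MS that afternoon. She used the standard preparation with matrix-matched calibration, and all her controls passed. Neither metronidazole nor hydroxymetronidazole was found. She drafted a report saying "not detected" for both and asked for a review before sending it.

A hasty negative can wrongly clear eggs that have spent weeks refrigerated. After a month at 4 °C, less than half of either residue may remain, and freshly spiked controls will still pass. That is why eggs awaiting analysis should be frozen promptly at −20 °C. Hers, however, were measured within hours of laying, so there was no prolonged storage in which to lose the residues. Her routine preparation and her reading are sound. She should send the report as drafted, stating the detection limits and the same-day handling.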